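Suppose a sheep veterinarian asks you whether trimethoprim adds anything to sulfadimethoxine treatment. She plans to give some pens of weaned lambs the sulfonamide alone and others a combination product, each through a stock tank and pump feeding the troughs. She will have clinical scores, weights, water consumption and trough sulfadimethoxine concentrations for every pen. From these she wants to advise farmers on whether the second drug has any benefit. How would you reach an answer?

Most of you would confirm that sulfadimethoxine reached its target and then compare the clinical scores. But that assumes trimethoprim travelled along with it. Trimethoprim dissolves poorly, and as little as a twentieth may reach the trough, probably because it precipitates. The tank can look perfectly normal meanwhile. Her two groups could be drinking almost the same treatment, and you would dismiss a drug they had hardly received.

So establish exposure first. Measure each drug in the stock and several troughs, before renewals and about 1, 4, 8 and 12 hours later. Multiply each trough concentration by that interval's intake per kilogram, and sum over the day. Do not simply adopt my twentieth, because the evidence is narrow and her equipment may lose less. If delivery is poor, dilute the stock and turn up the pump, or change formulation, and check again.

Then measure plasma, since weaned lambs get very little oral trimethoprim into their blood even when they swallow it. Only then can you say what her comparison has tested.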